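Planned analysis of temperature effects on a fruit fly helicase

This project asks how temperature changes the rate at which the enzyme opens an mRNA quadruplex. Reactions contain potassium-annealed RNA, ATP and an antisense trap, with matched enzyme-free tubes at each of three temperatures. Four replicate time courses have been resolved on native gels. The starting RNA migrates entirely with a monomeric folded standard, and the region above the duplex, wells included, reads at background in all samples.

We will calculate unfolding in each lane as duplex divided by the sum of duplex and folded monomer. This ratio would overstate monomer opening if an intermolecular quadruplex were also feeding the product. Here the starting material is wholly monomeric and no slower species appears at any temperature, so the ratio needs no adjustment. Each time course will be fitted to an exponential approach to a plateau. We will compare the resulting apparent rates across temperatures, presenting each with its replicate variation and its matched enzyme-free control.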